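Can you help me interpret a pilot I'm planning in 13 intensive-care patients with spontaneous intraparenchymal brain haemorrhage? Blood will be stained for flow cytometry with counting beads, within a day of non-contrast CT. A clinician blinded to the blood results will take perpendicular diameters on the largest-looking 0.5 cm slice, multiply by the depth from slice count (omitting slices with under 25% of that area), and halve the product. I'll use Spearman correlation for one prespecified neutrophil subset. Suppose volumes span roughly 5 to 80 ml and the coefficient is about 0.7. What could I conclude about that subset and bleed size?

Let's put the measurement error beside the spread we want to detect. This is the ABC/2 method, which assumes an ellipsoid and relies on borders judged by eye. We might allow roughly 10 to 20% error, with more overestimation for irregular bleeds. A 5 ml bleed is about 2 cm across, so gaining or losing one slice shifts it by about a quarter. Our volumes, however, span sixteenfold. Spread evenly on a log scale, neighbouring patients differ by about 25%, so we may swap some neighbours but will hardly confuse small bleeds with large ones.

Spearman correlation uses only ranks, so consistent overestimation changes nothing, even if it grows with size. To manufacture 0.7, errors would need to be severalfold and track the neutrophil count. That is implausible with a blinded reader, and ordinary error would more likely weaken the correlation slightly.

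Next we compare the clocks. Neutrophil counts shift within hours, and some bleeds expand by a third or more after an early scan. Expansion is still small against our range, while variable sampling times should mostly add scatter. They would mislead us only if sampling delay closely tracked bleed size, which we can check by recording onset, scan and draw times.

Finally, we have only 13 patients. A coefficient of 0.7 clears the two-sided 5% threshold of about 0.56, giving p near 0.01 for our single prespecified test, but the 95% interval runs from roughly 0.2 to 0.9.

So we could conclude that patients with larger bleeds tend to have higher circulating counts of this subset, and that the volume method is adequate to show it. The association's strength remains imprecise, and it doesn't tell us whether the cells influence bleeding or respond to the injury. It is a sound pilot result that justifies a larger study.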